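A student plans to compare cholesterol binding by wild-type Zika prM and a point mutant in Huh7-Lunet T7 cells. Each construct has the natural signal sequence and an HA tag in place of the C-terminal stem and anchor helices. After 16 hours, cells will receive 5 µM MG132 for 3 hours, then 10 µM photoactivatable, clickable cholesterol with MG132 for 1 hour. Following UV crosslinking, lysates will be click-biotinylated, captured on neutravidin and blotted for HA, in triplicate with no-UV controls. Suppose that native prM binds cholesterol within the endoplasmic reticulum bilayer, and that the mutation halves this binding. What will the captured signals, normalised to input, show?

The thing to establish is where these constructs will sit relative to the probe. Photoactivatable cholesterol partitions into membranes and crosslinks only to what it touches. Native prM is held in the ER membrane by its C-terminal transmembrane helices, with the stem lying against the bilayer. Your student has replaced both with HA. The signal sequence will deliver the protein into the ER but is then cleaved, leaving a soluble ectodomain in the lumen without the parts that contact bilayer cholesterol.

Could enough membrane contact survive? Uncleaved signal peptide or association with other membrane proteins might allow some labelling, but this would not recreate the native binding site. MG132 may preserve the protein and give healthy input bands, but it cannot restore the anchor. The no-UV controls will also look fine, since they only test capture without crosslinking.

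I would expect both captured signals to be at or near background after normalisation to input, with no meaningful twofold difference. Any weak UV-dependent signal would probably be incidental labelling, and reading the result as no binding, or no effect of the mutation, would be wrong. She should use full-length prM with the stem and both transmembrane helices intact, placing HA where it preserves signal cleavage and topology. After confirming comparable expression and membrane integration, for example by carbonate extraction, she can repeat the assay with excess cholesterol as a competitor. The mutant should then give roughly half the specific wild-type signal.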